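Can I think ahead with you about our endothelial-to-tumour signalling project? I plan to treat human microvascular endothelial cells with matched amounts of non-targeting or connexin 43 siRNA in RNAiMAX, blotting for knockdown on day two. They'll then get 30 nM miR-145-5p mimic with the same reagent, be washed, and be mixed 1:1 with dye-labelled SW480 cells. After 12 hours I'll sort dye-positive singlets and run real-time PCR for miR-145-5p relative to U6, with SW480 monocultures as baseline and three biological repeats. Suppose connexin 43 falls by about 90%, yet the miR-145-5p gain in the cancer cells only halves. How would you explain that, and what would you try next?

The obvious reading is that connexin 43 supports a good share of the transfer, and the rest goes through leftover channels or another route. I wouldn't expect transfer to track the blot proportionally. A blot measures total protein, only some of which forms open junctions, and a tenth of the normal amount could still pass appreciable RNA from heavily loaded donors over 12 hours. Endothelial cells can also express connexins 37 and 40, and they release vesicles carrying microRNA. Any mimic complexes that survive the wash would add to that remainder too.

What could undo this? I wonder whether the first transfection might leave the donors taking up less mimic, so that they simply have less to give. But the control donors get the same amount of siRNA and RNAiMAX on the same schedule, so any effect of being transfected twice is shared. Losing connexin 43 would itself have to cut loading roughly in half. Lipid complexes enter mainly by endocytosis, which doesn't require connexin channels, so there's little reason to expect that, and I wouldn't build the explanation around it.

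I'd go after the remaining half by running control and knockdown donors in direct coculture, with and without a gap junction blocker such as carbenoxolone, and alongside that across a transwell insert. If the blocker removes most of the residual gain, leftover connexin 43 or another connexin is the likely route, and a knockout or combined knockdown would separate them. If a similar gain persists across the insert, it is travelling through the medium, and I'd compare conditioned medium before and after depleting particles. If it needs contact but resists the blocker, I'd consider nanotubes or short-range vesicle exchange.

The straightforward reading holds: transfer depends partly on connexin 43, and because the knockdown is incomplete, the halving may understate its contribution.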